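What does arriving on time prove? I've been reading that cargo can leave the Golgi at its usual rate without the sorting factor AP-1. It escapes in microtubule-dependent tubules, and the delay appears when those are blocked too.

Mice with mild coordination problems can also finish on time, crawling over a beam that healthy animals walk. Someone has to score their gait to see it. Both clocks miss a defect because there is another way to finish.

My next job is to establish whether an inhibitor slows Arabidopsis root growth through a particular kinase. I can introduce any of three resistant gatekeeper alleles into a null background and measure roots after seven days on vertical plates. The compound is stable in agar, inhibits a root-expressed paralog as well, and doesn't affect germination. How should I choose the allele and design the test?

Root length would be my clock. An allele with half its activity might give normal roots if the paralog supplied the equivalent of tubules or crawling. Since the compound blocks that route too, resistance could disappear or invert, and I'd wrongly blame another target. This is inferred from one kinase, so in plants I can only suspect it.

I can't watch kinases as I could a gait, so I need biochemistry. I'll compare drug-free phosphorylation of a separate substrate at equal enzyme amounts and take the allele closest to wild type. Independent lines and wild type will then get full dose ranges of our compound, a paralog-selective inhibitor, a paralog-sparing target inhibitor that the allele resists, and an unrelated drug. Hypersensitivity limited to the first two would suggest compensation.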